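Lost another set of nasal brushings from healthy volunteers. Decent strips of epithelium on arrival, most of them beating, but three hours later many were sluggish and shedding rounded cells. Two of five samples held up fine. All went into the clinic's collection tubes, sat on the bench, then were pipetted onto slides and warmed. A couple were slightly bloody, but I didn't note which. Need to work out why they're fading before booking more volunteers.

My best bet is the three hours in the clinic's tubes, since the strips arrived beating. In order, I'd check:

1. The holding fluid. I need to find out what's in those tubes. Saline supports cells poorly, and bicarbonate medium turns alkaline in air. I'll supply my own, with 2 to 3 ml of HEPES-buffered Medium 199 plus penicillin and streptomycin, kept capped and away from sun.
2. Handling. Narrow tips, coverslip pressure and drying on a warm slide all damage strips. I'll use wide-bore tips and a sealed chamber with a spacer, warming each aliquot for only ten minutes before recording.
3. The brushing itself. Blood may mark rougher sampling, but I can't link it to the failures yet. I'll let bloody samples settle, replace the medium, and log blood, operator, timing and recent colds.

Two or three volunteers should be enough for a first test. I'll split each brushing at collection between the clinic's tube and my medium, then examine fresh aliquots on arrival and at one and three hours. Fading only in the clinic's tube implicates the fluid. If fresh aliquots look good while earlier slides fade, it's the mounting. If both halves fail in particular donors, I'll look at sampling.

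Until that's settled, I'll record within an hour of collection, using only intact strips.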